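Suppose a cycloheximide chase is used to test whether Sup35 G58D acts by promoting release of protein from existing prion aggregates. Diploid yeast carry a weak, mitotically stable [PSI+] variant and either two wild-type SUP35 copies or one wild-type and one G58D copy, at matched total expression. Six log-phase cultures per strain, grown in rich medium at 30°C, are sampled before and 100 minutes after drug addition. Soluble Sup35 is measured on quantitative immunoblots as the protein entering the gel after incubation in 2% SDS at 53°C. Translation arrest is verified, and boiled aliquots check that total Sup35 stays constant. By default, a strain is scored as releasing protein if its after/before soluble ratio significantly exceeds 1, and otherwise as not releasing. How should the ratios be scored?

Let's start with what we'd see if G58D does promote release. With synthesis stopped and total Sup35 constant, protein leaving aggregates adds to the soluble pool, so the ratio could exceed 1. But cycloheximide doesn't stop existing soluble protein from joining aggregates. We're measuring release minus incorporation.

So what would a strain with no release do? Weak [PSI+] leaves a sizeable soluble pool, normally replenished by translation. Cut that supply, and the aggregates should keep consuming it, taking the ratio below 1. Suppose wild type falls to 0.4 and the heterozygote stays at 1.0. The default calls both non-releasing, although substantial release could be balancing incorporation in the mutant.

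Could we just score anything above wild type as release, then? Not quite, because if G58D only slowed incorporation, we could get that same pair of numbers. What slower incorporation can't do is raise the soluble amount above where it started.

I also wonder about the 53°C treatment, since G58D aggregates might dissolve more readily in SDS. If a fixed fraction dissolves, though, that lifts both readings and pulls the ratio towards 1, without creating a rise. The aggregates would have to become more labile during the chase to mimic one, so strictly we're measuring movement out of the SDS-resistant state. New synthesis and net degradation are already covered by your checks.

I'd therefore drop the yes-or-no rule and compare log ratios directly between strains, using the six cultures as replicates and reporting each interval against 1. A heterozygote ratio above both wild type and 1 supports G58D promoting net release. One above wild type but not above 1 shows a shift towards soluble protein, with more release and less incorporation both possible. Neither strain should be scored as “not releasing” just because its ratio fails to exceed 1.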